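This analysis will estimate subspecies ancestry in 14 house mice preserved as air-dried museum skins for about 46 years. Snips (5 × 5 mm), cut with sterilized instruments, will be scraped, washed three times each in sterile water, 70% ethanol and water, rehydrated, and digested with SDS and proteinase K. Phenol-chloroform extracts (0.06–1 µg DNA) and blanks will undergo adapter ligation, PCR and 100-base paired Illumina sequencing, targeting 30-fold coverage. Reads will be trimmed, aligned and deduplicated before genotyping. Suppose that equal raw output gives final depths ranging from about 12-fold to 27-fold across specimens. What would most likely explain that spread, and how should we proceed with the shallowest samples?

With raw output equal, I need to explain why the worst library yields only about 44% as much usable sequence as the best. The losses must come at trimming, alignment or deduplication.

My first thought is foreign DNA, since clean blanks say nothing about microbes in the skin itself. To explain the spread alone, it would have to make up more than half of the worst library. That is possible in a mouldy specimen, but unlikely to be the general cause in dry, scraped and repeatedly washed skins of this age. Mapping rates will show it directly.

Fragmentation easily has the required size. A read pair covers 200 distinct bases only if its insert is that long, and a 90-base insert gives just 90 after adapter trimming and overlap removal. Degraded, low-input extracts also convert poorly into libraries and need more PCR, which increases duplicates. With yields varying about seventeenfold, I would expect these losses to differ considerably.

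If the ancestry estimates came out wrong despite clean blanks, I would look back to alignment and genotyping. Short reads slightly favour the largely domesticus reference, and low depth misses some heterozygotes. At 12-fold, though, this might shift small admixture fractions, but is very unlikely to change a subspecies assignment.

I therefore attribute the spread mainly to DNA quality and quantity, through short inserts and PCR duplicates. I would keep the shallowest samples, use genotype likelihoods and check that downsampling the deeper ones to 12-fold leaves their ancestry stable. Before buying more reads, I would compare insert length, duplication and mapping rate for each library. Short but still complex libraries can be sequenced further, whereas heavily duplicated ones need fresh libraries, ideally from more extract. For broad ancestry, 12-fold should already suffice.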